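A normal PCR ratio is easily misread as proof that papillomavirus has not integrated into human DNA. The test registers only breaks that interrupt its short target, so breaks elsewhere pass unnoticed. Covering more of the viral genome recovers many of them. In general, a narrow detector reports unrecognised variants as nothing.

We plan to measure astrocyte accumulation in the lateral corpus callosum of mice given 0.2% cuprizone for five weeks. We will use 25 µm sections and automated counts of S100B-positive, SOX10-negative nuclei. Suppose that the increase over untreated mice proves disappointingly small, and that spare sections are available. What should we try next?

This count also rests a total on one local feature, so members without it will stay hidden however often we repeat the measurement.

- The short PCR target corresponds to S100B.
- Breaks outside it correspond to S100B-negative astrocytes.
- Wider genome coverage corresponds to additional markers.

Although S100B performs well at the midline, limited evidence puts its lateral misses as high as a third to two-fifths of GFAP-positive cells. Growth in that subpopulation could be overlooked.

Test coverage before adjusting the segmentation. Co-stain both groups for GFAP, S100B, SOX10 and DAPI. Among SOX10-negative cells, count GFAP-only (G), S100B-only (S) and double-positive (B) cells. S100B coverage is at most (S+B)/(G+S+B), and GFAP coverage at most (G+B)/(G+S+B). Recount with the marker that stays high across groups, probably GFAP. Unlike a DNA target, GFAP itself rises with reactivity, so confirm any increase with an independent marker such as locally validated ALDH1L1.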